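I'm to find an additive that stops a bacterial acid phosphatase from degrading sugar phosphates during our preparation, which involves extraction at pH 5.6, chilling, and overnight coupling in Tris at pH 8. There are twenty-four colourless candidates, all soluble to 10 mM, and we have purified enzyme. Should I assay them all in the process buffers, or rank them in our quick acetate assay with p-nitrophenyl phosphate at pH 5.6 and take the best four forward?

Precipitation would be the usual worry, but at 100 µM I'll be a hundredfold below a concentration at which they all dissolve.

What bothers me is the shortlist. It lets a test under one convenient condition decide what gets tried under another. Such a filter works only if the ranking survives the move, and an enzyme's sensitivity needn't follow its activity. Whatever the filter wrongly removes never gets another chance.

For me the filter is acetate, while the long exposure comes at pH 8. I could throw away the best overnight protectant and decide that the collection is poor. With these bacterial enzymes, inhibition can be much weaker at the acidic optimum, and a ligand can even stimulate there while inhibiting at pH 8. The cause is unknown and the examples are few, so I can't pick out likely cases from their structures.

All twenty-four will therefore go into both process buffers before I drop any. I'll begin with 15 nM enzyme and 1 mM p-nitrophenyl phosphate, finding a linear interval for each buffer and allowing the slower reaction more time. I'll quench 60 µL in 100 µL of 3 M NaOH, read at 405 nm, and express blank-corrected rates relative to vehicle in the same buffer. The two rankings stay separate, and anything that reproducibly inhibits at either pH goes on to a trial with the real sugar phosphates at that stage.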